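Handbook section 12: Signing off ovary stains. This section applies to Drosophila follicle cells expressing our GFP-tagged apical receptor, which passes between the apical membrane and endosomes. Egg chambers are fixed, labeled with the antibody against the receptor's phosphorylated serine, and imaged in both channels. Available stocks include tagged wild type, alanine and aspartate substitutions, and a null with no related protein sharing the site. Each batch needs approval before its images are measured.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If aspartate is recognized and the dephosphorylated and alanine forms are weak or blank, try that stock as a detection control. Phosphatases cannot erase its epitope, so it may stain where wild type does not.
2. Compare internalization between stocks. A slower alanine variant suggests that phosphorylated receptor lies inside.
3. Stain wild type with and without a treatment shown to trap the receptor in endosomes. GFP marks total protein, and a transient phosphorylated pool may become visible only when it accumulates.
4. Treat alanine and null ovaries identically, because trapping could also concentrate nonspecific signal.
5. Measure intensity and GFP overlap separately at the apical membrane and inside. Apical mimic staining argues against poor penetration.
6. Establish thresholds over independent batches, since this pattern does not hold for every antibody.
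7. After validation, approve batches in which the mimic follows GFP and treated wild type gains GFP-associated internal signal that treated negatives lack. Demanding apical staining in untreated wild type would reject sound batches.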